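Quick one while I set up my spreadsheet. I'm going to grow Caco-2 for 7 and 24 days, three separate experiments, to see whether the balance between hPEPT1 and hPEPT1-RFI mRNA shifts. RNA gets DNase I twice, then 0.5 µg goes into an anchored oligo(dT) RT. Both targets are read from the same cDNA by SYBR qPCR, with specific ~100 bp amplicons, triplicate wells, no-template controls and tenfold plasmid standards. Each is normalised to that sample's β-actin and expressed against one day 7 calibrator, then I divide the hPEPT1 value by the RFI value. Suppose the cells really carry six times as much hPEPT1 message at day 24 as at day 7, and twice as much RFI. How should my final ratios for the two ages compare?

Each target gets divided by its sample's β-actin and then by its calibrator value. You might wonder whether β-actin shifts as Caco-2 cells differentiate, and it could, which would affect the individual fold changes. But both targets come from the same cDNA and use the same β-actin value, so it cancels exactly when you divide one by the other. If β-actin doubled, for example, you would read threefold for hPEPT1 and no change for RFI, giving the same quotient as six over two. The calibrator just scales every ratio by one constant. Your day 24 ratio should therefore be three times the day 7 ratio, about 3 against about 1.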